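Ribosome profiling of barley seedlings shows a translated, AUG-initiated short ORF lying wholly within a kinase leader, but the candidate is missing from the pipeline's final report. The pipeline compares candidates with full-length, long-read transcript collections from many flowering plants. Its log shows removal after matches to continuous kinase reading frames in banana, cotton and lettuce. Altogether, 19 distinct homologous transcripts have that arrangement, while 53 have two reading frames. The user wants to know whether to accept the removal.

The likely cause is a rule that treats any distant fusion as evidence of a wrongly split protein. Genes with real regulatory upstream ORFs can also make fused isoforms, reaching around a quarter of homologous transcripts. Long reads can confirm that these isoforms exist, but cannot show that the separate form lacks a function.

To correct the filter, replace the veto with a proportion. Score a transcript as fused if the upstream match is inside its largest ORF, whatever the frame. Divide the fused count by all qualifying transcripts, requiring ten or more. Here that gives 19/72, or about 0.26.

Next, run known regulators, including the S-adenosylmethionine decarboxylase uORF, through the same collections. Exclude candidates at 0.3 or above only if that limit keeps these controls. The limit is a rule of thumb for plant RefSeq data, thinly supported near the boundary, and long-read collections may represent isoforms differently.

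If the candidate passes and meets your conservation criteria, reinstate it with an ambiguous flag and queue it for a reporter test of peptide dependence.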